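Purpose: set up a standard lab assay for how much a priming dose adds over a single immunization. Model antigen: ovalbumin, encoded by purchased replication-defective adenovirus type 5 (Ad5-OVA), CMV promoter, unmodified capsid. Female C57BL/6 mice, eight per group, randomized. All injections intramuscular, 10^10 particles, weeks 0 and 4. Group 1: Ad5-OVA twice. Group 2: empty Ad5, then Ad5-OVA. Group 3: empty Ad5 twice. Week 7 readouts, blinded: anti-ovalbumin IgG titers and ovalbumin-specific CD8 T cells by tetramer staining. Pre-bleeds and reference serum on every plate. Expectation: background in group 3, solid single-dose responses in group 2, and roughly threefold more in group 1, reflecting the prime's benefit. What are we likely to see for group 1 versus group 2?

Let's start with what goes into the mice. Ad5-OVA at 10^10 particles should give clear antibody and CD8 responses in a naive animal, and your pre-bleeds, reference serum and blinding cover background, plate drift and scoring bias. The vector also causes innate inflammation, but that should subside well within four weeks.

Then there's the empty Ad5, which is there to match the injections. It lacks ovalbumin, but it carries a full dose of the same capsid, and it doesn't need to replicate to immunize against that. By week 4, I'd expect group 2 to have neutralizing antibodies and T cells against Ad5. Their first Ad5-OVA dose has to enter cells to make any ovalbumin, so those antibodies would cut the effective antigen dose, while the T cells could shorten expression. That makes group 2 a single immunization in vector-immune mice.

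Could that cancel out, since group 1 has also seen the capsid? Both groups do face the obstacle at week 4. But group 1 has already had one unhindered dose, whose response should persist to week 7, and its memory cells can respond to a little antigen. Group 2 has to start from naive cells with whatever gets through. You could get a large gap even if group 1's second injection did nothing. Group 3 won't reveal this, because it should read as background either way.

So I'd expect group 1 to exceed group 2, quite possibly by much more than threefold, with group 2 weak or even near background. Not every lab sees that suppression, though, and antibodies occasionally go up instead. Intramuscular delivery may allow some breakthrough, and IgG and CD8 responses needn't suffer equally, so I wouldn't put a number on it. The ratio would mix the benefit of priming with suppression of your comparator.

Before making this the standard assay, give group 2 formulation buffer at week 0 and Ad5-OVA at week 4. Comparing group 1 with those mice will tell you what the prime adds over a true single immunization.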